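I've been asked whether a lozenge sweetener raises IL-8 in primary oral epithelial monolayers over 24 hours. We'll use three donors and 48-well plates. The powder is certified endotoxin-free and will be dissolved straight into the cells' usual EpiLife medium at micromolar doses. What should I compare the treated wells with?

Endotoxin is everyone's first fear with cytokines, but the certificate covers that.

I'm more interested in what carries the dose. A baseline that provokes a response of its own can swallow part of the treatment's. In RNA interference screens, a supposedly neutral RNA can dim the reporter, possibly through a chance match to a host gene, so hits that dim it equally look innocent.

With oral cells I'd suspect artificial saliva. Even the protein-free kind, at 5–20%, can lift monolayer IL-8 as much as about 15-fold with viability intact. But that requires saliva in the wells, and mine will contain none. Take away the sweetener and what remains is ordinary medium, so my vehicle control and my untouched cells are the same thing.

I'll compare each dose with medium-only wells from the same donor, fed at the same time.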